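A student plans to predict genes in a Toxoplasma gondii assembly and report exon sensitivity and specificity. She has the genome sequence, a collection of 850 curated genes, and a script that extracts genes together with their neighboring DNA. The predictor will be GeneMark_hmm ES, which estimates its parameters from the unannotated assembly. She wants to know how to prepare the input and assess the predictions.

Preparation depends on what a gene finder learns from. When curated genes are exported as training examples, the length of their flanks can matter considerably. SNAP, trained on 500 to 1,000 T. gondii genes, loses up to about ten points of exon sensitivity and specificity when the flanks grow from 250 to 1,000 bases. Work of that kind calls for a length chosen for each program.

The student's predictor, however, trains itself on the genome. She exports no training genes, so there is no flank length to adjust and no use for the extraction script. The ordinary procedure applies.

First, prepare the assembly as a FASTA file, following the program's normal input instructions. Confirm that the curated genes use the same assembly version and sequence names, since the scoring will compare coordinates.

Second, run self-training and prediction on the assembly. Keep the curated structures out of this step, as their role is to provide an independent reference.

Third, restrict scoring to the regions occupied by curated genes. A prediction elsewhere may be a real gene that nobody has curated, and counting it as an error would understate specificity.

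Fourth, compare predicted and curated coding exons on the same strand, accepting a match only when the start and end both agree. Divide the matches by the total of curated exons to obtain sensitivity. Divide them by the total of predicted exons in the scored regions to obtain specificity.

Fifth, record the program version, the assembly version and the matching rule, so that others can reproduce the figures.

She should go straight to the standard self-training run, with no flank tuning, and report the two exon scores it gives.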